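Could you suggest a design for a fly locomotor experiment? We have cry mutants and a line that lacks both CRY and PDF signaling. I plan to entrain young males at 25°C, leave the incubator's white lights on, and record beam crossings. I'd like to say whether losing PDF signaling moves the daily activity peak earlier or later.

Use more than one brightness. In constant light, double mutants peak hours earlier as intensity rises, while cry controls barely move. In cry Pdf flies, a delay can even become an apparent advance.

Run background-matched genotypes side by side at 30 and 1,000 lux, measured at the tubes. Fit a cosine to each fly's second day of constant light, before rhythms fade, and compare circular means wherever peaks cluster. If the genotype difference changes, add intermediate intensities and report each. If it holds, state its direction for that range.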